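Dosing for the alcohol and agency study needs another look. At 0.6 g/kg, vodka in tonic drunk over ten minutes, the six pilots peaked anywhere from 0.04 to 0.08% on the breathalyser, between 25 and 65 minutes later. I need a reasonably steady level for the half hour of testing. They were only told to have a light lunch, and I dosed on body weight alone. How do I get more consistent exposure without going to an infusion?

Standardise the stomach contents first, since lunch is the likeliest cause of that spread in peak times. Ask for a four-hour fast and no alcohol for 24 hours, and test at the same time of day. If fasting causes nausea, provide an identical small, low-fat snack two hours beforehand.

Next, dose on total body water using the Watson equations, which removes much of the variation due to sex and build. Your current dose is about 1.0 g per litre of body water for an average man, but nearer 1.2 for an average woman. Try 1.0 for everyone, expecting peaks around 0.06 to 0.08% when fasted. Keep the mixer and dilution fixed, and give three equal portions over the ten minutes.

Breathalyse every five minutes from 15 minutes after the last sip, following a water rinse, and start when two successive readings agree within about 0.005%. Levels then typically fall only about 0.01% in half an hour. Measure between blocks, counterbalance their order and use the readings as a covariate.

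Repilot the same six if possible. If some still run low, add a 0.1 g/kg top-up triggered by a preset reading, with ethics approval and matching placebo top-ups. Expect some spread to remain with any oral dose.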